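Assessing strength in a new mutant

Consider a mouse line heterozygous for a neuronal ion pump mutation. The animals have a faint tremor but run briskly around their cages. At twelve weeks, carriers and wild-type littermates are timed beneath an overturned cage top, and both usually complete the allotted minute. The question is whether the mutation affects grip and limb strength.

Full-length hangs arise in two ways. Healthy mice climb about, whereas impaired mice may stay put, anchored by hind paws and tail. Even a well-powered null result therefore leaves strength unresolved.

Score movement, paw hooking and tail wrapping from film. Next, mount a 3 mm rod between posts, 60 cm above padding. Over three 60-second trials, analyzed separately, record latency, hind paw raising and progress, crediting arrival at a post as success. Impaired mice tend to dangle and drop. Since experience comes from one line, verify that your controls master the task.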